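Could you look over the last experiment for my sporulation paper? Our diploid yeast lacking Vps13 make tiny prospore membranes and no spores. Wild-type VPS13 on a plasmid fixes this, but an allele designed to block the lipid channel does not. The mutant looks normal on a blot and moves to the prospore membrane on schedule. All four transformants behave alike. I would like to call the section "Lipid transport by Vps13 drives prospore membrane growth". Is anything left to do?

That heading needs evidence that your mutant still holds two membranes together. Arrival at the prospore membrane does not show that it captures the donor membrane, and more transformants cannot tell you. Tethering defects have been reported for transfer mutants of the related protein ATG2A, though only in one unquantified in vitro observation that may not extend to Vps13. Here is what I would do.

1. Look for tethering measurements on your exact allele under relevant conditions.
2. If there are none, purify both proteins and measure recruitment of fluorescent liposomes to membrane-coated beads. Use a dilution series, since excess protein can disguise a weak tether, and run beads without protein for background.
3. Compare transfer by dequenching, keeping lipids, vesicle sizes and partners the same. Read this alongside the capture data, because poor tethering slows transfer by itself.

Keep the heading if capture is normal and transfer is lost. If capture falls, or purification proves impractical, use "Vps13 channel residues are needed for prospore membrane growth" and explain that transfer and tethering remain unresolved.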